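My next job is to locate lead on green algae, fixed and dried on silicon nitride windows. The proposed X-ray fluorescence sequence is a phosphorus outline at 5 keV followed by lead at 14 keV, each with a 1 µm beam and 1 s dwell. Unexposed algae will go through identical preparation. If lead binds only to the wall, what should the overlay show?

Stray lead from the reagents would show up in the unexposed algae, so that's covered. But the boundary and the thing being located are recorded at different times, with irradiation in between. If looking at an object deforms it, the old boundary no longer applies.

Fixed, dried cells on sapphire can shrink at 5 keV, probably from dose. Labs disagree about this, and for walled algae on another support it's only a suspicion. I'd expect a lead rim at the edge if they hold their size, but a rim inside the outline if they contract, which we could mistake for lead crossing the wall.

To find out, I'll map a spare cell twice at 5 keV and compare its dimensions in photographs taken before and after. Meanwhile I'll schedule every 14 keV lead map first and the outlines last, with the shortest usable dwell. For any cell that changes size, its initial photograph will supply the boundary.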